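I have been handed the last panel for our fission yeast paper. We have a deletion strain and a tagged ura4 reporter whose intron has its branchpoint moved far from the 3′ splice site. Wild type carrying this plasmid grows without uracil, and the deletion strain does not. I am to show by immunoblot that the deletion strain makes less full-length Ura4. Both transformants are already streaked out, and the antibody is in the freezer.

Before reusing these transformants, I should remember that cells can grow on less Ura4 than a blot detects. This reporter may barely splice even in wild type, leaving me two empty lanes. I will build spacings of 12, 16, 21 and 30 nucleotides, then plate and blot each in both strains. The weak construct stays in the plate panel. For the blot, I want one with a solid wild-type band and a clearly fainter mutant band, even if both strains grow on it. Showing the whole series will connect the panels.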